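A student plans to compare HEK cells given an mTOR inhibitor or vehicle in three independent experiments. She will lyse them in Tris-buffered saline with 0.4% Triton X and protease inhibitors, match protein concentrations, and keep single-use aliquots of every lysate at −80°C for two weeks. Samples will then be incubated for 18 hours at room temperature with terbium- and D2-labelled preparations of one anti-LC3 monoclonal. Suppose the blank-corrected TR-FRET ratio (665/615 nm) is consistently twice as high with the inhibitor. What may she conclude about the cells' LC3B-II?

Both labels are on the same monoclonal, so each LC3 molecule can bind only a donor or an acceptor. FRET therefore requires neighbouring LC3 molecules, which favours clustered, lipidated LC3B-II over soluble LC3B-I. Matching protein concentrations rules out a simple difference in input.

Could freezing have created the difference by degrading LC3B-II or disturbing its clusters? It would have to affect vehicle lysates much more than treated ones, in all three experiments. Yet both share the same buffer, storage time and single thaw, and proteolysis is negligible over two weeks at −80°C. Any modest loss on thawing should affect both similarly, so storage does not explain a consistent doubling.

She may conclude that the inhibitor increased the cells' LC3B-II, as expected when mTOR inhibition induces autophagy. The twofold figure describes the assay signal and need not mean exactly twice the protein, but the treated cells contained reproducibly more LC3B-II at lysis than the vehicle controls.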